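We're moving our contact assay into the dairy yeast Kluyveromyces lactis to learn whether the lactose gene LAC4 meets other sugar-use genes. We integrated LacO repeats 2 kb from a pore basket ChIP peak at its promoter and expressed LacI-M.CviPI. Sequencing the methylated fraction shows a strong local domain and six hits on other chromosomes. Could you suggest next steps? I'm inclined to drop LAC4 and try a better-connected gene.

Keep LAC4 until you've tried a second array position. In S. cerevisiae, arrays this near a pore attachment recover several-fold to over tenfold fewer distant partners than arrays 6–9 kb out, probably because the attachment limits their movement. A strong local domain appears regardless. Whether this holds in K. lactis is untested, so make the next experiment a calibration.

1. Using your basket ChIP, choose a site 7–9 kb from the peak and at least that far from every other peak. If possible, build one on each side to help separate distance from local context.
2. Grow these alongside your present strain and a strain with enzyme but no repeats. Match array lengths and induction.
3. Call methylation gains per nucleosome-depleted region with the same cutoffs throughout.
4. Plot local and distant counts separately against distance to the peak.

If only the distant counts climb, use the offset strains for your survey and retain the six as candidate close partners. If counts stay low everywhere, a small detectable network becomes more believable.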